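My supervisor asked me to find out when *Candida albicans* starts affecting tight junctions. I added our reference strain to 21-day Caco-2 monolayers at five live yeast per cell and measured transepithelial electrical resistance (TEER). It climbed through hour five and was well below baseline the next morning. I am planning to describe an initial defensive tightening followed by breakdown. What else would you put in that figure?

The figure needs a tracer time course, because the junctions could already be opening during your apparent tightening. Harmless and pathogenic yeasts alike lift Caco-2 resistance for around six hours, perhaps by accumulating on the surface. Your overnight decline still counts, but the early climb does not even establish an intact barrier.

Repeat the exposure with 1 mg/mL Lucifer Yellow in the apical inoculum. Include medium controls, a lower dose and a harmless yeast. Read basal fluorescence, F, at time zero and every hour for seven hours or longer (425 nm excitation, 540 nm emission). Plot 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values consistently over 100 mean leakage, whereas tightening should bring them under 100. Early values near 100 are inconclusive because the dye collects slowly.

Confirm with a cell-death assay that the cells remain intact, and blot membrane-enriched ZO-1 and occludin at two, four and six hours. Where dye and blots agree, base your account on them, whatever the resistance does.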